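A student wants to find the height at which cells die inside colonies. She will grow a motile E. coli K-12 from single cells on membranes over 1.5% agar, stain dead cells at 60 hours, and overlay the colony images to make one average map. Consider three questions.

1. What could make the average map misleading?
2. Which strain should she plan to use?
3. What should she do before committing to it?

1. Overlaying mismatched shapes could smear a thin dead layer into a broad one. Even over hard agar, a motile K-12 strain is known to form asymmetric colonies on filters.

2. She should plan on a flagellin deletion, ΔfliC, which makes that strain's colonies symmetric and reproducible. Her question does not involve flagella.

3. Her line could differ, so she should compare roundness and size across about 20 colonies at 24 and 60 hours. If they are round and uniform, she keeps it. Otherwise she grows matched ΔfliC colonies alongside and switches if they are rounder and more alike.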